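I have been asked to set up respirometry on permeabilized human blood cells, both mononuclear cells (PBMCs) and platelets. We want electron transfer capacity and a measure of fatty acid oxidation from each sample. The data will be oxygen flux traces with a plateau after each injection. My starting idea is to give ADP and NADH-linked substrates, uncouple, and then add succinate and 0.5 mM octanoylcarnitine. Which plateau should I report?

I would normally take the last one, on the assumption that another substrate can only raise the rate or leave it alone. In these cells, though, octanoylcarnitine given after uncoupling may lower oxygen flux, so my supposed maximum could underestimate capacity. How often and how far it falls is not established, but leaving out the injection costs me little.

For capacity, I will give 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. I will then titrate the uncoupler CCCP and finish with 10 mM glutamate and 10 mM succinate. My report should name those substrates, since the capacity I measure depends on the mixture.

That leaves fatty acid oxidation, which can go in a parallel chamber that stays coupled. There I will add 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c, and subtract the low-malate flux from the flux after cytochrome c. I will write the protocol for two chambers, with octanoylcarnitine going only into the coupled one.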